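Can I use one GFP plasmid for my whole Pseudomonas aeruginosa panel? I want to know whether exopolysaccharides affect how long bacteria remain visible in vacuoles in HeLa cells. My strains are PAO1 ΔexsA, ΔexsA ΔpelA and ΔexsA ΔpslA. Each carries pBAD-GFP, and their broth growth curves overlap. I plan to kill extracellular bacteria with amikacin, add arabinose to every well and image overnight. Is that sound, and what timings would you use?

Yes, use the same plasmid and induce every well.

Shared induction causes trouble when a comparison includes a strain with a working type III secretion system (T3SS). Arabinose can reduce secretion in bacteria carrying pBAD-GFP, so fewer spread through the cytoplasm and the strain looks more like a T3SS-null mutant. All three of your strains lack ExsA, the activator of that system, so there is no type III secretion to reduce. A T3SS-promoter reporter, which is the alternative for secreting strains, would stay dark in yours.

Your plan also has a real advantage over constitutive GFP. Killed bacteria stick to cells and retain any GFP they have already made, whereas inducing after the antibiotic labels the survivors.

1. Grow all three strains alike, without arabinose, and seed the HeLa cells at equal density in imaging wells.
2. Infect each well at 10 bacteria per cell, and call this time zero.
3. At 3 hours, replace the medium with medium containing 200 µg/mL amikacin and propidium iodide. The antibiotic kills outside bacteria, and the dye marks dead host cells.
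4. Between 3.5 and 3.75 hours, bring every well to 1% L-arabinose. For example, add 100 µL of 10% stock to 900 µL of medium.
5. Image the same fields every hour from 4 to 20 hours, keeping acquisition settings the same for all strains.
6. Score bacterial location only in invaded cells that exclude propidium iodide. Record how long each retains fluorescent bacteria in vacuoles, and note host deaths separately so that you do not count them as clearance.
7. Compare each double mutant with the ΔexsA parent across independent infections.

Heavy GFP expression could still burden these bacteria, so state the induction conditions in your methods. That possibility gives you no reason to label the strains differently.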